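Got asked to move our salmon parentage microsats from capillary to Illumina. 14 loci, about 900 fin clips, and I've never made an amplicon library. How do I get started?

I'd use a two-step PCR. Check that your longest alleles fit your reads, ideally with amplicons under 250 bp, then order your primers unlabelled with Illumina overhangs.

Multiplex all 14 loci with Qiagen Multiplex mix, 10 to 20 ng DNA, 0.1 µM per primer and about 25 cycles. Dilute, add dual indexes in eight cycles, pool, bead clean and quantify. One MiSeq v3 2 × 300 run with 10 to 15% PhiX should average over 500 reads per locus per fish. MEGASAT can call the genotypes.

First pilot 48 previously typed fish plus blanks, to rebalance primers and match sequence lengths to your old allele names. Ask your sequencing core about index plates before ordering, since you need 900 combinations. For a one-off project, letting them do the indexing may be cheaper.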